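When can the effect of a reagent be read as the function of its target?

Bafilomycin stops lysosomes from digesting proteins, so a protein bound for destruction ought to pile up there. After long treatment, it may collect in the Golgi instead. The drug also impairs Golgi acidification, which probably stalls exit, and delivery to lysosomes is underestimated.

Catalase removes peroxide from honey, so the antibacterial activity lost ought to be peroxide's. However, the enzyme can also blunt methylglyoxal, a second antibacterial component, and peroxide's share is overestimated. Both reagents reach beyond their intended job, and the direction of error depends on what the additional process does.

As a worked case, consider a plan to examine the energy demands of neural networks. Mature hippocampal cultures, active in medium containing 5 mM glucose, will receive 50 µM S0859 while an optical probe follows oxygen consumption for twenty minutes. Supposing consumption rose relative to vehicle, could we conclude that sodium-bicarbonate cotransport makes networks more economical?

The conclusion assigns a whole-system change to one target, although any other action on the system would be counted too. S0859 occupies the place of bafilomycin or catalase, and synaptic inhibition that of Golgi exit or methylglyoxal. Inhibition limits costly firing, so its loss should raise consumption and exaggerate any saving due to transport.

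At this concentration, S0859 can extinguish postsynaptic GABA-A responses within minutes while glutamatergic transmission persists. The rise would therefore leave the transporter's role unresolved. Measure the conductance evoked by 30 µM isoguvacine, in tetrodotoxin, before and during treatment. Match any reduction with gabazine, and measure oxygen use again. Separately, delete or knock down the transporter, and accept the conclusion only if consumption rises with GABA-A conductance preserved.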